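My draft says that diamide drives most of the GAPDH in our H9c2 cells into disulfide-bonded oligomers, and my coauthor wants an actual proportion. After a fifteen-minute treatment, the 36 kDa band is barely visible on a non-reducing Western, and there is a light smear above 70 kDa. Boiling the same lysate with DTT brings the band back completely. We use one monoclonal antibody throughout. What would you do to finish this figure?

Run a diagonal gel, and take "most" out of the draft until you have the answer. This technique sorts proteins by their oxidized size before reducing them, so the restored signal reveals where each population traveled.

That order matters because a band can vanish while most of its protein stays put, apparently modified in a way the antibody cannot recognize. Boiling with DTT would restore your band whether it came from oligomers or from concealed monomer. A light smear replacing a strong band is reason to suspect concealment, which would also distort a smear-to-monomer ratio.

Start with fresh control and diamide-treated cells, and give them five minutes in 100 mM N-ethylmaleimide (NEM) before lysing to cap free thiols. Spike the lysates with ladder to trace the diagonal, load each twice, and electrophorese slowly without reductant. Transfer one pair of lanes straight away. Excise the other pair and soak them in DTT, beginning at 500 mM for 15 minutes at 65 °C and adjusting until more DTT recovers no more signal. Place each strip horizontally on a new gel, cover with reducing buffer, run, and probe.

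At 36 kDa, the spot on the diagonal (D) is GAPDH that migrated as monomer. The other spots at that height, added together (C), came from oligomers. Your proportion is about C/(C + D), using only unsaturated exposures brought to one scale. If control GAPDH was all detectable monomer, the fractional band loss on the direct blot minus this proportion approximates the concealed share.

Include three controls. Reduced lysates should contain equal GAPDH, a known disulfide dimer such as peroxiredoxin 1 should fall beneath the diagonal, and reduced samples made with and without NEM should reveal any interference from the blocker.

The precedent for concealment is a single protein, with the modification unidentified, so your original claim may yet hold. Quote a rough figure either way, since very large oligomers may barely enter the gel.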